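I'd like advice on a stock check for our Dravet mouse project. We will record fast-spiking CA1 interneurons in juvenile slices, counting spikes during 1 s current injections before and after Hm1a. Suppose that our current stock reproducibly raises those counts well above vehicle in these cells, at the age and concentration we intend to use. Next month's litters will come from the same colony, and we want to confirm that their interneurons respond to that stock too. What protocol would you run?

Run the 1 s injections as planned. Use the same current amplitudes before and after application, start from the same membrane potential, and keep an eye on access resistance and bridge balance. Interleave vehicle recordings of equal duration, then compare the change in spike count between groups, drawing cells from several animals.

Long steps can be a poor detector of Hm1a in juvenile CA1. In wild-type pyramidal cells and oriens interneurons, firing rate can stay almost level while threshold drops and a fixed synaptic input evokes more spikes. Someone facing unchanged step counts would need those additional measurements before calling the cells unresponsive.

On your supposition, however, steps already separate drug from vehicle in the very cell type, colony, age and concentration you care about. There is no hidden response to uncover, and you are asking only whether a response is present. Placing a stimulating electrode and tuning an input for every cell would lengthen the recordings without changing that answer. Keep spike count as your endpoint for next month's litters.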